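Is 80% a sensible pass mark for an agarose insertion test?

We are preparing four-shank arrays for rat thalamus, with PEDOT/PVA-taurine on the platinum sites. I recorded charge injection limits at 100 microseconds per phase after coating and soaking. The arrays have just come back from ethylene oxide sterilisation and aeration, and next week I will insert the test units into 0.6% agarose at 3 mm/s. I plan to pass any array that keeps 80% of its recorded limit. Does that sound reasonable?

Scoring against the post-coating value is the natural choice, but it lumps processing losses together with insertion damage. Drying and ethylene oxide will probably have reduced the limit already, so an array could fail your test without the agarose doing anything.

Get a new denominator first. Fully rehydrate your test units in buffered saline and rerun your charge-balanced, biphasic 100-microsecond pulses. Ramp the current until the cathodic phase's final voltage minus the access voltage equals −0.6 V versus Ag/AgCl. Compute current × phase width / geometric area and average over each array. Do not swap in voltammetry, because stored charge can appear preserved despite a reduced pulse limit.

Those results are your pre-implant baseline, and their spread should inform the pass mark. Data on the processing loss are scarce, but dividing by your old readings will show how large yours is.

Then measure in the gel and after withdrawal, expecting little additional change, and inspect for peeling. Safe settings in the thalamus will still need a polarisation check after implantation.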